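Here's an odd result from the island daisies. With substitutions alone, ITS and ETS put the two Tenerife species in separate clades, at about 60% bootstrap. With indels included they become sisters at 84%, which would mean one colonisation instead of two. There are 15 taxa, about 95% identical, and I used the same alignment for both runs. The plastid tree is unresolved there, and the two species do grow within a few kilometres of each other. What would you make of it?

I wouldn't claim one colonisation yet. My first suspicion is one long indel being counted repeatedly, as happens when gaps are a fifth state or modelled column by column. Find the gaps the pair share, score each once with simple indel coding, and rerun, dropping each in turn.

Next, check whether they sit in repeats or ambiguous stretches, where gaps recur or get misplaced. Even at 95% identity, aligners like ClustalW can merge unrelated bases into one column, creating false indel histories, so including indels needn't give the better topology. Realign with MAFFT and PRANK, or use BAli-Phy, which handles alignment uncertainty and is feasible for 15 taxa. Several clean, independent indels would be persuasive, since 60% is hardly conflict.

Even then, ITS and ETS are one linked locus, and neighbours can share it through hybridisation. Look for additive peaks in the chromatograms, though concerted evolution can erase them. Settling the colonisation count will take independent nuclear loci.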